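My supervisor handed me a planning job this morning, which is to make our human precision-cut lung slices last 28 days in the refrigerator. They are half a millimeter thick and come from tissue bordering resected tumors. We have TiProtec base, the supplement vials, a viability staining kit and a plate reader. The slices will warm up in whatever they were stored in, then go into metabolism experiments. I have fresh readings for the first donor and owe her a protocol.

Cold-stored lung slices can stain as alive while having very little metabolic activity. If I chose a solution from the images, I could easily approve the worse one.

That matters for the supplements. My instinct is to add deferoxamine and LK 614, because binding iron protects many cells from cold injury. For a fortnight that would be fine. With rewarming in the same liquid, though, I should expect them to cut activity about twofold at three weeks and fivefold at our four. Perhaps they take away iron the cells need, but that is unproven.

So my protocol will specify TiProtec with neither chelator. As this rests on little evidence, I'll verify it by randomizing punches from the same slice into both versions. On day 28, I'll give them three hours at 37 °C, then read triplicates after two hours in Alamar Blue. I'll subtract blanks and express each result as a percentage of that donor's fresh signal.

I should also warn her that about half the activity will probably go regardless, and ask whether 14 days would do.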